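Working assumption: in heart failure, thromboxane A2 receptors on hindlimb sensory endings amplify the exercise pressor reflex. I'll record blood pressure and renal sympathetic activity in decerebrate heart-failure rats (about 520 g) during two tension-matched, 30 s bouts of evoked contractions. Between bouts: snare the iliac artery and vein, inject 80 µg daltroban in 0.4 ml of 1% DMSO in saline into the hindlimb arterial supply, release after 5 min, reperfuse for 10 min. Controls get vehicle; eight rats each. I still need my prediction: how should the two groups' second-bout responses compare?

Let's imagine that daltroban shrinks the reflex, vehicle does nothing, and we still draw the wrong conclusion. The step our controls cannot see is snare release, when drug escapes and might act in the cord or brainstem. How likely is that? We inject roughly 0.6 mM daltroban and trap it in the limb for five minutes. Spread through the whole rat, the dose is only about 0.15 mg/kg, giving a rough average concentration below 1 µM before clearance. That could affect some accessible receptors, such as those on platelets, but daltroban is an ionized acid, and protein binding and the blood–brain barrier should leave central exposure far lower. Those central receptors would also have to support a substantial part of the reflex. A mainly central effect is therefore unlikely, although the same dose given intravenously would test it directly.

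We could also imagine a false negative because the drug washes out during reperfusion. But we start far above the concentration needed for blockade, so tissue levels would have to fall by orders of magnitude in ten minutes, which seems unlikely. Ischaemia, DMSO and repeated contraction are shared with the vehicle group, and tension is matched.

On our working assumption, we predict smaller second-bout rises in both blood pressure and renal sympathetic activity with daltroban, while vehicle responses stay close to their first-bout values. We expect partial attenuation, because other mechanical and metabolic inputs remain, and we should test it by comparing the change between bouts across groups.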